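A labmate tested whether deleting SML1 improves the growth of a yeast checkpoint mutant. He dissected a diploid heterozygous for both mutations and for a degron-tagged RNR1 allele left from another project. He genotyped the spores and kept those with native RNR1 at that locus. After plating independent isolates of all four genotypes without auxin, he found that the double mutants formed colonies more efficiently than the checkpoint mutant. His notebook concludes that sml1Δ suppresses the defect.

A hasty review would wrongly send this back for degron controls on seeing a tagged RNR1 in the pedigree. The worry has a real basis. An uninduced degron can sharply reduce a protein, with consequences that appear only in a mutant, and Rnr1 is the direct target of Sml1. Had the plated cells carried that allele, he would need to measure Rnr1 and compare the mutants with and without the tag.

However, he kept only spores with native RNR1. The cells he scored make untagged protein, so the degron cannot account for their growth, and the ordinary analysis applies.

For each isolate, divide colonies by cells plated. Subtract the mean for the checkpoint mutant from the mean for the double mutant, and estimate uncertainty from the variation among independent isolates. Show wild type and sml1Δ alongside, so that readers can judge how complete the rescue is and what the deletion does alone. Provided the difference clearly exceeds its uncertainty, his conclusion is sound, and no additional strains or blots are needed.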